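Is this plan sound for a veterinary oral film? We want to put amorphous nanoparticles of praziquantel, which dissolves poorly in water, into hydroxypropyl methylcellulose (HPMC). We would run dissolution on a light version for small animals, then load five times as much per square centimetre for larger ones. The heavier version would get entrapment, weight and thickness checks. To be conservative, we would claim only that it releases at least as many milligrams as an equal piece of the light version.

No, the heavier film needs its own dissolution test. Your claim sounds cautious, but released mass can fall when loading rises. With amorphous curcumin–chitosan nanoparticles in HPMC, a fivefold increase can reduce it by more than half, while entrapment, weight and thickness fail to flag anything. That makes it a risk for praziquantel, though your film may behave differently.

Start by casting both strengths and testing equal areas together, with the same medium and sampling times. Calculate released mass from concentration and volume, correcting for withdrawn samples, and divide by drug content to get the fraction released. Compare both figures. If the heavier film meets your requirement, keep HPMC and you are finished with this question.

If its release collapses, locate the drug before changing the recipe. Even for curcumin the cause is unresolved: the drug might precipitate within the gel, or precipitate in the medium and be filtered away. Measure praziquantel's solubility in your medium, and repeat both strengths under verified sink conditions. Assay a filtered sample, an unfiltered sample with its solids fully dissolved, and an extract of the spent film. If the collapse goes away, or the missing drug is suspended in the medium, repair the assay.

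If the drug is still in the film, try hydroxypropyl starch first. It restores release for the curcumin particles, whereas changing plasticizer or adding a little polyvinyl alcohol or alginate does not. It is not a proven fix for praziquantel. As a starting recipe, pregelatinize 15% w/v hydroxypropyl starch at 80 °C, include 5% w/w glycerol, cast to a liquid height of 4 mm and dry at 60 °C for 3 hours. Repeat the two-strength test, and check thickness, content uniformity and crystallization on storage, which are the weak points of the curcumin version.

Base the claim for each strength on release measured at that strength.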